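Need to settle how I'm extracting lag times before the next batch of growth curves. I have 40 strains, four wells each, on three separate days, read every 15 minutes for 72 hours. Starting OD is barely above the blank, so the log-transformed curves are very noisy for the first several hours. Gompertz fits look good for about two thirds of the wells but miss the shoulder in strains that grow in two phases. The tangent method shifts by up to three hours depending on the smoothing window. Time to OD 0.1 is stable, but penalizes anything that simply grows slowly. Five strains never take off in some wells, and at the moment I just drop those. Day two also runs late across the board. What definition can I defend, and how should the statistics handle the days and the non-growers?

I would keep your stable threshold time and correct it for growth rate: lag = t − ln(threshold OD / starting OD) / µ, where t is the crossing time and ODs are blank-subtracted. This is the classical lag, the delay relative to a culture that grew exponentially from inoculation, and it avoids the noisy early readings. Calculate starting OD from the measured preculture and its dilution, in plate reader units.

Fit µ to log OD over one fixed window clear of the noise, perhaps 0.03 to 0.1. Both window and threshold must lie below the shoulder in the two-phase strains, whose second pause should be reported separately. Errors in µ carry into lag, so report both and check that the ranking survives a modest shift of the window. If the first phase is too small to fit, raise the inoculum, or report time to threshold under that name.

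Keep the non-growers, since dropping them flatters your worst strains. Their crossing times are right-censored at 72 hours. The corresponding lower bound on lag is 72 hours minus the growth time, using µ from sibling wells. If a strain never grows, report only that it did not reach threshold. Give the fraction of wells growing for every strain, and plate a few failed wells to see whether the cells are alive.

Fit a censored regression with strain and day as fixed effects and a random effect for each strain's daily preculture, for example in brms. Your replication is three days, with wells as technical replicates. Keep day two, using raw lag if it adds a constant delay and log lag if it stretches lags proportionally. For strains without censoring, daily means analyzed by strain plus day, with Dunnett comparisons to the reference, are enough.

For the next batch, standardize preculture phase, randomize positions, put the reference on every plate and fill the edge wells with water to limit evaporation.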